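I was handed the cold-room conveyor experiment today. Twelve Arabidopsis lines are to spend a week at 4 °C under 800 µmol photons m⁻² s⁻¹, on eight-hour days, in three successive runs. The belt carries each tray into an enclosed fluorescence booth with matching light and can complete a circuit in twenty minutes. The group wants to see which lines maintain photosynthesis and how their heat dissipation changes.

My first impulse is to keep the belt moving, since the flashes would add less than 1% to the day's light. But that means saturating the same leaves on three visits an hour, and chilled plants can be substantially inhibited by anything faster than hourly. Perhaps repair cannot keep up in the cold. I could end up ranking tolerance of my own measurements. So each tray gets one visit every 60 minutes, and any rapid kinetics go on spare plants.

The booth also makes long dark adaptation tempting. I'll stop at two minutes in the daytime, which lets most fast quenching relax. Longer spells may provoke stress of their own.

My sequence will be as follows.

1. I'll step the light up, allow a day to acclimate, and collect a warm baseline day before cooling.
2. Before each dawn I'll take Fo and Fm, for Fv/Fm = (Fm − Fo)/Fm.
3. At each hourly visit I'll take F′ and Fm′, for ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1. Using that morning's Fm leaves out quenching held overnight.
4. After the two dark minutes I'll pulse again for Fm″. Fast NPQ is Fm/Fm′ − Fm/Fm″, and slow NPQ is Fm/Fm″ − 1. I mustn't call all the slow part damage, because zeaxanthin and chloroplast movement contribute.

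The hourly figure has little evidence behind it, so I need my own check. Matched trays will share the cold and light but be flashed only before dawn. I'll compare Fv/Fm every morning and ΦPSII once on the last day. If the hourly trays slip behind, I'll widen the gap. Going faster would first need a full-week pilot with our pulse settings that shows no penalty.

Finally, I'll put reference lines in all three runs, estimate run and genotype variance for each trait, and distrust rankings wherever run dominates.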